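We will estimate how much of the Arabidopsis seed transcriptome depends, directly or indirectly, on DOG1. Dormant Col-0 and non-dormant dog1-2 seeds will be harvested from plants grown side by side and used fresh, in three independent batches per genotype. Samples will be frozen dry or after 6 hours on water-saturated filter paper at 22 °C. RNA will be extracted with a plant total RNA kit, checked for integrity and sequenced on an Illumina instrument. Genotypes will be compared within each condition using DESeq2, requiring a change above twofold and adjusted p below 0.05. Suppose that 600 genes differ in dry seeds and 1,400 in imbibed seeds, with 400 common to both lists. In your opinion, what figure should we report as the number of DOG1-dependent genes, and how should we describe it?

Plant RNA kits were largely developed on soft tissue such as leaves, and they rely on easy grinding and modest amounts of oil and polysaccharide. Arabidopsis seeds have tough coats, abundant oil and storage protein, and mucilage that swells on wetting. These can clog columns and lower yield. To create hundreds of false differences, however, extraction would have to favour particular transcripts differently in the two genotypes. Poor extraction mainly affects overall yield and quality, so intact RNA and comparable libraries make this unlikely.

A comparison at a fixed time also assumes that the samples are at comparable stages. If the non-dormant mutant had already germinated, the imbibed list would largely contrast seedlings with seeds. At 22 °C, though, even non-dormant Arabidopsis seeds typically need roughly a day to rupture the testa, and the radicle emerges later still. Germination would have to run several times faster than usual to intrude at 6 hours. Early transcriptional preparation for germination may well differ by then, but that is a downstream consequence of losing DOG1, which the question explicitly includes. The same holds for differences laid down during maturation and stored in the dry seed.

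The lists can therefore be combined, counting shared genes once: 600 + 1,400 − 400 = 1,600. Of these, 200 pass the thresholds only in dry seeds, 1,000 only in imbibed seeds and 400 in both. The figure to report is 1,600, described as “genes whose transcript abundance depends directly or indirectly on DOG1, differing more than twofold (adjusted p below 0.05) between fresh dog1-2 and Col-0 seeds in the dry state, after 6 hours of imbibition, or both.” Dividing by the number of expressed genes tested gives the fraction of the seed transcriptome affected under these conditions and thresholds.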